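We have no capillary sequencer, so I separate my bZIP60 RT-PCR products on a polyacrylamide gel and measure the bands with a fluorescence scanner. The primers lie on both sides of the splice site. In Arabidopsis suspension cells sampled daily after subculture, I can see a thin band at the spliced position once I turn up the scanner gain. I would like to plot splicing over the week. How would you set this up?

Give every gel lanes of genomic DNA, amplified alongside your cDNA with similar amounts of unspliced target. Copying through the bZIP60 hairpins can create a spliced-size product without any splicing, and because this happens during PCR, a gel is vulnerable too. Measure that band in the genomic lanes, subtract it, and claim only signals clearly beyond its replicate scatter. Then test dilutions. If revealing the thin band always saturates the upper one, ratios will exaggerate splicing. Process known amounts of spliced RNA as standards and plot background-corrected copies per microgram instead.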